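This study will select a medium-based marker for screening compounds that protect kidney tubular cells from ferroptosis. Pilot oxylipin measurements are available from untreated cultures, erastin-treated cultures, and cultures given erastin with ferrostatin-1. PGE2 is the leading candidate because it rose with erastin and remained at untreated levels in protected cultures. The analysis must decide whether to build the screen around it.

Markers are usually accepted when ferrostatin-1 restores untreated levels, but it can also suppress normal prostaglandin output, so that rule could give us a screen for mere synthesis blockers. We will therefore repeat the pilot with inhibitor-only and cell-free wells added. We will advance PGE2 only if the ratio of co-treatment to inhibitor alone is near one and clearly below the ratio of erastin to untreated, judged by the interaction on log concentrations. Erastin wells must also exceed both untreated and cell-free wells, since lost oxylipin consumption can mimic release.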